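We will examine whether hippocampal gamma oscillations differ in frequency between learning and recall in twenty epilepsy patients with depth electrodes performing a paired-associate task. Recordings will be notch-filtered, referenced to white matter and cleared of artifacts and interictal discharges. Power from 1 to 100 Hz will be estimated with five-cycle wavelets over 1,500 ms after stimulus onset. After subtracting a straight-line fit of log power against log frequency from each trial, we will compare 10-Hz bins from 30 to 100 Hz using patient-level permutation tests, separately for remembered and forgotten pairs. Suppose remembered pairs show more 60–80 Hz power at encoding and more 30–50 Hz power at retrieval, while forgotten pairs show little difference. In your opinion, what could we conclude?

You could conclude that, for remembered pairs, hippocampal gamma activity is weighted toward higher frequencies during encoding and lower frequencies during retrieval.

A broadband change in power or spectral slope can masquerade as a gamma shift, but your trial-by-trial fit removes most of that, and an effect confined to 60–80 Hz is hard to explain by leftover tilt. The notch filter and reference are shared across conditions, so they should not create the crossover. The weak difference for forgotten pairs suggests a link to successful memory, which you should report through the direct phase-by-outcome comparison across patients. Five-cycle wavelets blur neighbouring bins, so treat the band edges as approximate.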